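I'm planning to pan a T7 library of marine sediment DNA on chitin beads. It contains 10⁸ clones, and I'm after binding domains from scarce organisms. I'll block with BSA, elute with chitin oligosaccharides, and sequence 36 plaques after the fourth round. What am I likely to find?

You are scoring scarce candidates once, at a standard endpoint. Until enough time passes, slow success and outright failure give the same reading. Drug-treated Toxoplasma parasites show this when mutant survivors grow too slowly to leave visible holes in a cell layer by day seven, and are counted as killed.

Your rare binders could likewise be multiplying unseen. I suspect you'll find background and perhaps some common binders, and underestimate what the scarce organisms offer.

On glycan-coated wells, T7 enrichment can be only about 15-fold per round, though the evidence is thin. That leaves a one-in-10⁸ clone near one in 2,000 after four rounds, needing at least six to reach 10%. Beads could do better, so test them. Dilute a known chitin binder into insertless phage at several ratios down to 10⁻⁸, and track it by plaque PCR. Budget eight rounds, keeping each pool, and shorten the run only if the rarest spike becomes pickable sooner.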